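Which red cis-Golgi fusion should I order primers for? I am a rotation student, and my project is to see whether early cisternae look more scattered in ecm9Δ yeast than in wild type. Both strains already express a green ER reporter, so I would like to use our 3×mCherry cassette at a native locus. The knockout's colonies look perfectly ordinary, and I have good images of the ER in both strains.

Most people would reach for Anp1 or Mnn9, but ordinary colonies don't make those safe. A tag probably weakens these mannosyltransferase subunits, and with glycosylation already impaired in ecm9Δ, you may recover nothing. Both are also reduced in its Golgi, so dim puncta could masquerade as missing cisternae.

Go outside that pathway and try Yol107w, which tolerates C-terminal 3×EGFP in both backgrounds. A red version is unproven. Transform both strains in parallel, with SEC7 tagging as a positive control, then compare total and punctate brightness and confirm colocalization with Anp1 in wild-type cells lacking your ER reporter.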